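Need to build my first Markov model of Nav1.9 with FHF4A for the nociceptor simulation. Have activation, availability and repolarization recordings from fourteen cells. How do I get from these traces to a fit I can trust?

Fit the smallest plausible model to all three protocols together, and judge it by predicting data it hasn't seen. I'd use Myokit with PINTS.

1. Subtract leak, correct the junction potential, mask capacitive transients, and exclude poorly clamped or drifting cells. Keep the mask short, since resurgent current peaks about 2 ms after repolarization. Set four cells aside.
2. Start with three closed states, one open and one inactivated, fitting channel-only data first if available. Add an FHF-blocked state connected to open, so unblocking produces the early resurgent current. Leave any slowly growing plateau in the traces. It needs no FHF and is probably window current, so let recovery from inactivation and reopening produce it. Check that it follows your activation and availability overlap and survives removing the blocked state.
3. Make rates exponential in voltage, fit their prefactors on a log scale, and enforce microscopic reversibility in any loops.
4. Simulate your exact commands from steady state. Share kinetics across cells, give each its own conductance, and weight protocols so large transients don't swamp the resurgent current.
5. Run CMA-ES from about twenty starts. Equally good fits with very different rates mean you should simplify or collect more data. Check that you can recover known parameters from noisy synthetic traces.
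6. Predict the reserved cells, aiming for errors comparable to the variation between cells, then bootstrap by cell for uncertainty.

Your protocols barely constrain recovery and slow inactivation, so add paired pulses and trains before trusting repetitive firing. In the nociceptor, account for temperature and any fluoride-induced negative gating shift, then run several acceptable parameter sets to see whether your conclusion survives.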